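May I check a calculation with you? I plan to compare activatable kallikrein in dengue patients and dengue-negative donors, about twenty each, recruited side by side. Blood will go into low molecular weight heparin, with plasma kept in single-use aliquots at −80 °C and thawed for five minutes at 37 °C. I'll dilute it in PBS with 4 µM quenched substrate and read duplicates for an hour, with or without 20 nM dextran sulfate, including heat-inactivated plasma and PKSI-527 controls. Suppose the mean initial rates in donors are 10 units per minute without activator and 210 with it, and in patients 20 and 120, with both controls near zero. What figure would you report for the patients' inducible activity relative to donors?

The inducible part is the rate with dextran sulfate minus the rate without it, which gives 200 units per minute in donors and 100 in patients. The near-zero controls support attributing those rates to kallikrein.

Freezing and thawing could activate or damage contact factors, but cold activation mainly arises during prolonged holding of chilled liquid plasma. Single-use aliquots at −80 °C with a quick 37 °C thaw largely avoid that, and both groups get the same treatment. To create this difference, handling would have to remove half the activatable pool selectively in patients. The low unstimulated rates and strong donor response give no reason to suspect that.

Heparin also deserves a thought, since it is a polyanion and enhances antithrombin. However, the low molecular weight form is a poor contact activator and only modestly accelerates kallikrein inhibition. It is also diluted and present in both groups, and a 21-fold rise in donors shows that activation works well in its presence.

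I would report the patients' inducible activity as 50% of the donors', from (120 − 20)/(210 − 10), with the unstimulated rates of 20 and 10 shown separately. Dividing 120 by 210 would mix in pre-existing activity, while comparing fold activation would give undue weight to the small baselines. Call it dextran sulfate-inducible kallikrein activity, since the assay alone does not say whether the reduction reflects consumption, lower production or greater inhibition.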